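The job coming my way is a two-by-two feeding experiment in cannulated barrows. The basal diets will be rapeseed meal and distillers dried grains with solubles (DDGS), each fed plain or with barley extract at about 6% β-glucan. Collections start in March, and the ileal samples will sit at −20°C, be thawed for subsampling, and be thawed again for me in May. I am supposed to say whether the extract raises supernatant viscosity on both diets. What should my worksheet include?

Above all, it needs two viscosity columns. If I just thaw, spin and read, the extract samples will come out level with their controls or slightly above. After heating, the same supernatants run from several times to nearly a hundred times their heated controls. Stopping at the first column would have me dismissing the extract on inadequate grounds.

My bench order will be as follows.

1. I thaw all four groups in the same way and log each tube's freezing history.
2. I centrifuge for 10 minutes at 12,000 × g and transfer the supernatants.
3. I fill the first column with readings at 20°C and 129 s⁻¹.
4. I cap the supernatants and keep them at 80°C for 10 minutes. That includes both plain diets, because heat roughly doubles their viscosity as well.
5. I cool them to 20°C and fill the second column at the same settings.
6. I divide heated extract by heated control separately for each basal diet, and report the unheated comparison beside it.

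Both diets should show a difference after heating, with the DDGS one around ten times larger. Pooling them would blur that.

I must watch my wording. Heat might be redissolving β-glucan that came out of solution in the freezer, but it might also be generating new viscosity. And with β-glucan forming only about a quarter of the supplement, my conclusion should name the extract.

Someone will ask what this means inside the pig, and that takes preparation in March. I will halve a few fresh extract and control samples, measure one half on the spot and send the other through our normal storage, reading each before and after heating. Only a stored value that matches the fresh, unheated value can substitute for it.

I will reserve the viscometer and water bath for both months and print the worksheet with both columns.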